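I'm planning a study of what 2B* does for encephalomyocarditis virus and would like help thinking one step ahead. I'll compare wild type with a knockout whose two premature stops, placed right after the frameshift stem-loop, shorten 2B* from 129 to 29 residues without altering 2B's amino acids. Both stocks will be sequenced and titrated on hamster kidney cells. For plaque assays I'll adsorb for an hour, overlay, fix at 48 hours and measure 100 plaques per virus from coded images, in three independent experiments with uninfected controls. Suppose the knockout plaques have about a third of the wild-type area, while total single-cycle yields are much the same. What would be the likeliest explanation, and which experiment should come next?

Plaque area reflects how much virus each cell makes and how quickly it reaches neighbouring cells. Total single-cycle yield includes virus still inside cells, so similar yields with smaller plaques point to a problem in getting out or spreading.

Might the mutations instead have changed frameshifting and the balance of viral proteins? Frameshifting depends on the slippery sequence, the stem-loop and 2A binding, all of which you have left intact. Shifted ribosomes simply stop sooner, and they would not have reached the replication proteins anyway. Unshifted ribosomes make the same polyprotein. Together with the normal yield, that makes altered frameshifting an unlikely cause.

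The likeliest explanation is that 2B* promotes timely cell lysis and virus release, so each round of spread takes longer without it. Next, run a synchronized, high-multiplicity time course, titrating supernatant and cell-associated virus separately about every two hours while following membrane rupture with an impermeant dye. I would expect similar totals, but later lysis and later appearance of extracellular virus with the knockout.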